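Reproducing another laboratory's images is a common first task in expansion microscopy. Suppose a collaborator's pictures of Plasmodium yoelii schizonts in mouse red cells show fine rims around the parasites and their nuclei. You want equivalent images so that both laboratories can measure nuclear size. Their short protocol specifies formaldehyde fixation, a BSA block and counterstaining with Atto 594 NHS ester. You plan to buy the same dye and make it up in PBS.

The name of a dye does not fully specify a counterstain, because the diluent can change which structures appear. In expanded P. falciparum schizonts fixed in 4% formaldehyde, DyLight 488 NHS ester in plain PBS highlights dense structures such as rhoptries and the centriolar plaque. In PBS containing 3% BSA, it outlines the red cell, parasite and nuclear membranes. A worker who routinely excludes protein from NHS ester solutions can thus follow a short protocol faithfully and obtain quite different pictures.

Here both the species and the dye differ, so the effect may or may not hold. A direct comparison settles the choice.

1. Ask the collaborator exactly what the dye was diluted in, and whether it shared a tube with the antibodies. A mention of blocking does not answer this. In P. falciparum, a BSA block followed by dye in PBS still gives the protein-dense pattern.

2. Fix and expand your cells as the collaborator does. Block one gel and cut two pieces from it.

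3. Prepare Atto 594 NHS ester at 10 µg/mL in PBS, and at the same concentration in 3% BSA/PBS. Add DAPI and any secondary antibodies equally to both.

4. Stain one piece in each solution for 2.5 hours at room temperature, shielded from light. Wash and re-expand them alike.

5. Image schizonts of similar maturity with the same acquisition and display settings. Compare the continuity of the cell and nuclear rims, both between pieces and against the collaborator's pictures. A rim serves as a boundary for measurement, but does not demonstrate that lipid has been labelled.

6. Store the diluent with each image, and agree on one diluent for all data that the laboratories will pool.

If the BSA piece has the clearer rims, adopt 3% BSA/PBS for the nuclear measurements in both laboratories. If the PBS piece reproduces the rims as well or better, retain PBS.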